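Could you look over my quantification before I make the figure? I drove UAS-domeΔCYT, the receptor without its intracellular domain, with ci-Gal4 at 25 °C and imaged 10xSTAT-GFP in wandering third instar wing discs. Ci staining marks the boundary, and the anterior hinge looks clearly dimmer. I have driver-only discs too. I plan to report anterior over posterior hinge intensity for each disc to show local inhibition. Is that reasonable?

Yes, go ahead with that ratio. The posterior becomes a misleading reference when the anterior expresses RNAi against dome or stat92E. Because the pathway restricts expression of Unpaired, those knockdowns release extra ligand, which lifts posterior signalling and can even induce ectopic wing tissue. Your construct keeps the ligand-binding portion of the receptor and traps Unpaired, so it has no comparable effect on neighbours.

1. Project the same depth of epithelium in every disc, avoiding saturated pixels.
2. Outline the anterior and posterior hinge using Ci and the tissue folds, with the GFP channel hidden.
3. Subtract background and divide the anterior mean by the posterior mean.
4. Do the same for driver-only discs, since the two sides need not be equally bright normally.
5. Compare the ratios between genotypes, counting each disc once, and report the difference with a confidence interval.

Some anterior GFP may remain, as the truncated receptor can block less strongly than RNAi. You can read a reduced ratio as local inhibition.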